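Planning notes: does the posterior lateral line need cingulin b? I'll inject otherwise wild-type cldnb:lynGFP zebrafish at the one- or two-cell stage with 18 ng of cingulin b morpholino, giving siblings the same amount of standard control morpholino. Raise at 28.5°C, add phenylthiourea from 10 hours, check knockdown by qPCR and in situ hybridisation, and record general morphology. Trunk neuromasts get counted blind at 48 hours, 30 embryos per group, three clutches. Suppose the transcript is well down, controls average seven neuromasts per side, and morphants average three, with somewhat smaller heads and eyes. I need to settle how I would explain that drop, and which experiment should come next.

Reduced transcript shows that the morpholino reached its target, but not that this caused the drop. Eighteen nanograms is a high dose, and small heads and eyes are typical of off-target, p53-mediated cell death. That, or developmental delay, could leave only three neuromasts at 48 hours. The standard control has a different sequence, so it cannot exclude this toxicity. Lower doses, p53 co-knockdown and mRNA rescue would help, but a genetic test is more decisive.

I cannot yet attribute the drop to cingulin b loss. Next I'll count neuromasts in stage-matched null mutants, ideally promoter deletions to limit compensation, with and without morpholino. Any further loss in injected nulls would be off-target.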